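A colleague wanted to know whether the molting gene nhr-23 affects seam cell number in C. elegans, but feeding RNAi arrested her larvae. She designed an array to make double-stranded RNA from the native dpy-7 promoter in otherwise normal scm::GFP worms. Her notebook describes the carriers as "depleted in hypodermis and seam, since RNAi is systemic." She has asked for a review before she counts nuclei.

The notebook's description is unsafe, because the seam may keep most or all of its expression. Even with systemic RNAi intact, an intron-spaced hairpin can strongly silence hypodermal GFP while seam GFP stays visibly unchanged. Normal counts in these carriers would therefore not show that seam cells can do without nhr-23.

I would rebuild the array with dpy-7syn1, whose two altered GATA sites restrict expression to the hypodermis. The native promoter is weakly active in dividing seam cells and might cause some direct knockdown there. Keep the ordinary background and expect a local effect. To target the seam, make a second construct driven by the first intron of srf-3 fused to a minimal pes-10 promoter.

Before counting, test each driver with a GFP hairpin against reporters in both tissues. Set each tissue's exposure on non-carrier siblings and reuse it for carriers. This check matters because the evidence for seam sparing is qualitative, confinement of seam hairpins has only indirect support, and other labs' results on spread are mixed.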